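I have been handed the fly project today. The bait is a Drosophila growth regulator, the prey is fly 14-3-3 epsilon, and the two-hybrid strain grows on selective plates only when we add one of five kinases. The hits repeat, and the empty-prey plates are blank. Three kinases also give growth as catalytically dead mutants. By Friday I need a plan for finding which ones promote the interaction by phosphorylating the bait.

Most people would start by crossing off those three. But 14-3-3 binds many kinases, and one that bridges the partners could sustain growth while also phosphorylating the bait. I will mark them "phosphorylation undetermined".

For all five, I will express bait in mammalian cells with active kinase, comparably expressed dead kinase or empty vector. I need phosphoprotein stain per total immunoprecipitated bait, and bait captured by immobilized prey relative to input. Any kinase whose active form raises both above both controls, beyond replicate variation, stays a candidate, whatever its plates showed.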